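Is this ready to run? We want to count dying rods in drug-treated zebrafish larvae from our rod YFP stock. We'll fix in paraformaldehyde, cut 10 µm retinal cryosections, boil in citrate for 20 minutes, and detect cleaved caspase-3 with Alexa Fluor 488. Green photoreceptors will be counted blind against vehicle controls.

One assumption needs testing: that preparation destroys a signal already in your sample. What a detector recognises can be much sturdier than the cell around it. Bacteria killed with formalin, for instance, can still display capsules that antibodies bind well. If YFP is that sturdy in hot citrate, healthy rods will score as dying in both groups, obscuring any drug effect.

Rod YFP and DsRed can keep glowing after boiling that eliminates GFP, and after lithium borohydride, so your count could reflect reporter alone. Why is unknown, and it varies by lab. Image unstained sections before and after retrieval at your counting exposure, alongside treated non-transgenic siblings. Unless YFP falls to background, let it mark the rods and put caspase-3 in far-red, with a same-line no-primary control.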